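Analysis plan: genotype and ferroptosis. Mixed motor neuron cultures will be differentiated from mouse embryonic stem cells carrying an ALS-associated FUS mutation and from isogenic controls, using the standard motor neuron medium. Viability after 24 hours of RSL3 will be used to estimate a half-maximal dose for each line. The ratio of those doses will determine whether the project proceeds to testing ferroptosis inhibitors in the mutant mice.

The standard medium's β-mercaptoethanol (BME) protects these cultures against RSL3, even with antioxidant-free B27, so both genotypes could survive without being intrinsically resistant. Because findings vary among laboratories, each line will first be assayed with and without BME, using full medium exchanges and matching drug diluents. Every condition will have its own blank, vehicle and ferrostatin-1 controls. Matching curves will justify retaining the standard medium. If BME suppresses killing and ferrostatin-1 rescues the cells lacking it, the decision on animal work will use the BME-free ratio, reported with its medium.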